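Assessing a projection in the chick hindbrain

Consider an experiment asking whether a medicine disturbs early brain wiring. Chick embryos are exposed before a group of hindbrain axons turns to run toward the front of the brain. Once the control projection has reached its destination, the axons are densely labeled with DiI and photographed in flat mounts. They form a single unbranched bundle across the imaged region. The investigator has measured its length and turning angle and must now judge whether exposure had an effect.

That judgment also requires a measure of how much of the bundle continues past the turn. A guidance defect can leave many axons halted there while others follow the correct route to its end. The bundle then keeps its length and angle but becomes thinner.

Use controls to define the turn's landmarks, the bundle's edges and the stretch to be searched. On coded images, measure straight across the bundle at the turn, then at its widest point farther on. Divide the second width by the first. Do this for all well-labeled specimens, however complete their projections appear. Assign zero when axons arrive but none continue, and list separately any bundles that fall short of the turn.

A ratio below that of matched controls points to a partial stall if axon tips collect at the turn. Examine the raw widths too, because loosened bundling changes width without changing axon number. Keep the angle as a check on direction.

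Experience with this ratio comes from the frog optic tract. Before relying on it in chick, verify that untreated embryos give consistent values.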